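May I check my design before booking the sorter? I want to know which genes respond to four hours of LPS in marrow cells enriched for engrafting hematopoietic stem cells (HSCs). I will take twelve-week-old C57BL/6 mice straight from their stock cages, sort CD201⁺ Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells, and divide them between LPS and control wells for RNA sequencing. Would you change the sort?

Your sort is right. The time to worry about CD201 is when the animal receives LPS before harvest. Four hours after injection the marker is much reduced, and demanding it makes HSCs seem depleted. Your mice are unchallenged and the cells first meet LPS in the well, so selection is over before the stimulus can change anything.

Set the CD201 boundary using a fluorescence-minus-one control, and collect live single cells with the gate you describe. This enriches the engrafting cells you want. It also favours lymphoid-biased HSCs at the expense of myeloid-biased ones, so name the sorted population precisely in your methods.

Split each independent preparation evenly between LPS and vehicle, giving both conditions the same starting material. After four hours, harvest each whole well for RNA without selecting on markers again. Process the pairs together, and include preparation as a blocking factor in the expression analysis.

You have no need to compare alternative gates for this experiment. Book the sorter and keep CD201 in the gate.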